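Immunopurified HLA peptides are usually desalted on C18 tips, and low identification counts are blamed on scarce material. That inference is unsafe. C18 carries over polymers and detergents, which coelute with peptides, suppress their ionization and compete for selection for fragmentation. A C18 eluate that yields almost nothing can still contain hundreds of identifiable peptides.

Clean contaminated samples by hydrophilic interaction chromatography (HILIC) on polyhydroxyethyl aspartamide (PHEA), which retains peptides while removing these contaminants. In heavily contaminated class I preparations from cell lines, PHEA gives roughly three times the identifications of C18, though the gain will vary. It also works with hydrophobic alleles and can rescue an existing C18 eluate.

Pack 10 µl PHEA (12 or 20 µm, 200 Å) over glass fiber in a tip, spinning at 350g for 1 minute. Rinse with 100 µl each of 0.5% formic acid, binding solvent (90% acetonitrile, 20 mM ammonium formate, pH 3), 200 mM ammonium formate and water. Equilibrate twice with binding solvent. Dissolve dried peptides in 10 µl of 200 mM ammonium formate, add 90 µl acetonitrile, and load. Wash with 100 µl binding solvent, then elute twice with 100 µl of 50% acetonitrile containing 0.2% acetic acid.

Two further steps, supported by bench experience rather than documented comparisons, are workable when enriching phosphopeptides. Include 100 U/ml Benzonase and 2 mM magnesium chloride during lysis to keep capillary iron affinity columns from clogging, probably by digesting co-purified DNA. Shorten esterification, which stops carboxylates competing for iron, from an hour to 15 minutes per round. Dry the peptides twice from 50 µl methanol, react in 80 µl anhydrous 3 M methanolic HCl, dry, dry again from methanol, and repeat the reaction.

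The cleanup advantage holds for total class I peptides from lines such as VMM39 and THP1. Part of it may reflect peptide loss on C18 loaded without trifluoroacetic acid, so optimized C18 might match PHEA on clean samples. Contaminant removal helps either way. For tissue, class II peptides or phosphopeptide yield, treat PHEA as a reasonable starting point with an unmeasured benefit.

If your system differs or yields stay low, inspect the run of your cleaned sample for detergent peaks or polymer ladders (44 Da spacing for polyethylene glycol) overlapping the peptides. If they are present, pass the remaining sample through a fresh PHEA tip.

By default, clean HLA peptides carrying polymer or detergent on PHEA, and remove contamination before concluding that you need more cells.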